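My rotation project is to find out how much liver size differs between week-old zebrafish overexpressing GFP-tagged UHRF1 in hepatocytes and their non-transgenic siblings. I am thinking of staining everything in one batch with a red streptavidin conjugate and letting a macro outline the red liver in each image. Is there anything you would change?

One stain and one macro is the standard way to keep a comparison fair, but it assumes that both groups hold the stain. These transgenic livers can go dark in the streptavidin channel by day 7 while sibling livers stay bright. Your macro would then return fragments or zeros for organs that GFP still shows. Streptavidin detects the cells' own biotin, and I think it likely that excess UHRF1 wears down the specialised functions that keep hepatocytes rich in it.

Outline the left lobe in green for transgenics and in red for siblings, and say so in your methods. Those labels give similar areas in five-day transgenics. Stain both groups together on days 5 and 7, count unstained livers without excluding them, and take differential interference contrast images too.

I would drop GFP if the anatomical edge clearly extended beyond it, since it would then be exaggerating any deficit. Should both labels fall short, measure everyone anatomically. I would accept your original macro if red filled every liver. Short of those results, trace the transgenics in green.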